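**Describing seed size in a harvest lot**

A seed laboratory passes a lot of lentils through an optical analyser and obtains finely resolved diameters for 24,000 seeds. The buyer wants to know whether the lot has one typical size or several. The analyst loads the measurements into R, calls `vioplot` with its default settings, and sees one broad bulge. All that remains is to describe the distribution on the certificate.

That bulge does not justify the word "unimodal". A violin is a smoothed estimate, and default `vioplot` can merge equal groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of observations. Two equal Gaussian groups of spread σ, smoothed with Gaussian bandwidth h, keep separate peaks only when their means differ by more than 2√(σ² + h²). Because implementations differ, a textbook bandwidth formula will not tell you how much smoothing was applied.

1. Test the diameters directly with `diptest::dip.test(x)`. A small p-value is evidence against one mode, whatever the violin shows. Heavy rounding can distort the test, so use the original readings.
2. Redraw them with `DataVisualizations::MDplot`, which needs no tuning, and compare it with `geom_violin` or a finely binned histogram. These first two steps matter most.
3. Overlay a Gaussian whose mean is the sample median and whose SD is the interquartile range divided by 1.349. Shoulders or a flattened top suggest a mixture without proving it.
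4. Check features against the quantiles, the range and D'Agostino's skewness test. Density plots can understate skew, extend past real limits or exaggerate ripples.
5. Simulate lots of 24,000 seeds, some with one group and some with two groups 2 to 3 SD apart. Apply the same functions, repeating the test about 100 times per setting, to learn what you could detect.

Name the test and plotting function on the certificate. If nothing emerges, write "no evidence of multimodality" and give the detectable separation. Expect unequal groups or smaller samples to need a wider gap. Equal Gaussian groups less than 2 SD apart really do form one peak, so even a true single mode cannot certify that the lentils are one population.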